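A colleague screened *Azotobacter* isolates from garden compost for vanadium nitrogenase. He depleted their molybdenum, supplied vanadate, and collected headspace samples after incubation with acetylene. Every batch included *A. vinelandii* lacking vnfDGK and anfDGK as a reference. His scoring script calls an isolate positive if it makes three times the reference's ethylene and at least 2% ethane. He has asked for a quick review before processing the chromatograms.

Base the detection threshold on cell-free blanks, and treat the deletion strain as a potentially active culture. With Mo rigorously removed and vanadate present, it can produce as much ethylene as ordinary *A. vinelandii*. Demanding three times that amount could reject every healthy isolate.

The strain accumulates NifDK and still has the machinery to build FeV-co, which plausibly enters that protein. Its ethane can also match the parent's, at around 0.6% of ethylene. A 2% cutoff would thus miss real Mo-independent activity, while a lower cutoff would admit a strain with no alternative nitrogenase at all.

Revise the scoring in three steps.

1. Record ethylene above the blank, and call ethane absent only where 0.3% would have been detectable.
2. Check cellular Mo by ICP-MS, reckoning that each pmol supports about 0.2 nmol ethylene/min.
3. Label ethane producers as candidates until vnf structural genes and their proteins have been demonstrated.

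The reference strain's behavior is not widely documented, so verify it beside its parent. Whether other species do the same is untested, and gas ratios alone cannot settle that.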